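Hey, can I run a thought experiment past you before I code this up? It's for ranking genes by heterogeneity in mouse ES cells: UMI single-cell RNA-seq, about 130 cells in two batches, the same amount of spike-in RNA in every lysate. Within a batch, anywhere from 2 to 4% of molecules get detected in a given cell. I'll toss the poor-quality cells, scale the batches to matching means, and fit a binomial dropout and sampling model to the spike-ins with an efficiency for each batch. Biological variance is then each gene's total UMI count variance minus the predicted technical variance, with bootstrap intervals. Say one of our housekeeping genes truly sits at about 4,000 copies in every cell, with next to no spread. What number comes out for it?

Let me push that gene through the calculation. At an average efficiency of 3%, its 4,000 copies give about 120 UMIs per cell. A binomial model with one efficiency per batch predicts a technical variance of 4,000 × 0.03 × 0.97, or about 116. Dropout is negligible at that abundance.

But the cells don't share one efficiency. A cell at 2% yields about 80 UMIs, and one at 4% yields about 160. If I assume a roughly even spread over that range, efficiency has a standard deviation of about 0.0058, which adds (4,000 × 0.0058)², or about 530, to the variance. The observed total is then near 650. For this extra term to be even as small as the sampling noise, efficiency would need a standard deviation below about 0.0027, much tighter than your range suggests.

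Would the other steps remove it? Matching batch means leaves the spread within each batch intact, and discarding poor cells only helps if it sharply narrows that range. The spike-ins should show the extra variation, but your model has no parameter to absorb it. Bootstrapping just puts an interval around the biased estimate.

So I'd expect a "biological variance" of roughly 500 in squared UMI counts, or nearer 400 if efficiencies cluster centrally, when the truth is about zero. That is a spurious CV of roughly 17 to 19%, with an interval comfortably excluding zero. The artifact grows with the mean squared, so ranking by variance would push abundant, stable genes toward the top. I'd estimate each cell's efficiency from its total spike-in recovery and use that in the model, or equivalently add the mean count squared times the efficiency CV squared to the technical variance. Then I'd check that held-out abundant spike-ins come out near zero, as this gene should.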